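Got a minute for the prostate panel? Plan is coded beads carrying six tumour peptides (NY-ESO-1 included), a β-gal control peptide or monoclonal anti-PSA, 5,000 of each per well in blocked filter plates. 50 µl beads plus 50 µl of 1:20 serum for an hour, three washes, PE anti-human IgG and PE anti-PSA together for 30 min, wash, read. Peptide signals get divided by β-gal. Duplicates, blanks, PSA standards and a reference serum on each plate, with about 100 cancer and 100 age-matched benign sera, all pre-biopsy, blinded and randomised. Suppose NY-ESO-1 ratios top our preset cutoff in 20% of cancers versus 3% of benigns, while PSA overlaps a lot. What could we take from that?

You could take it that IgG reactivity to this NY-ESO-1 peptide marks a subset of prostate cancers, with about 20% sensitivity and 97% specificity, among men whom PSA separates poorly. A positive result would raise suspicion considerably, while a negative one would do little to rule cancer out.

Twenty versus three out of a hundred each gives a p value below 0.001, which survives correction for testing six peptides. The positive likelihood ratio is roughly 7, though imprecise with only three benign positives, and the negative ratio is about 0.8.

I did wonder whether cancer sera might simply be stickier or richer in IgG, but that would also raise the β-gal signal in the same well, so the ratio largely cancels it. Sampling before biopsy avoids effects of the procedure or treatment, and blinding, randomisation and a preset cutoff leave little room for plate effects or wishful scoring to create the gap.

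The PSA overlap is expected, since benign enlargement raises it too, and raised PSA is usually why these men are sent for biopsy. Your figures therefore apply to a referral population, which is where an extra marker would be useful.

I'd report both rates with confidence intervals, test how much NY-ESO-1 adds to PSA in a logistic model, and carry the same cutoff into an independent cohort.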